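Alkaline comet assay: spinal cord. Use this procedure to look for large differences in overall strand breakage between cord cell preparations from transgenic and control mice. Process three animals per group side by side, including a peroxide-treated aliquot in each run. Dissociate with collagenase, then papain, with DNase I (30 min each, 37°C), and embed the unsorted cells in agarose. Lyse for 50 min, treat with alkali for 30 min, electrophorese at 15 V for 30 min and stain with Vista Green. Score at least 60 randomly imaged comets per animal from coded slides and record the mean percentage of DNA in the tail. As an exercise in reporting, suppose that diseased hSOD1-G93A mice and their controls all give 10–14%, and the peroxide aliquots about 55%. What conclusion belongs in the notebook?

No large difference in overall DNA strand breakage was detected between cord cell preparations from diseased hSOD1-G93A mice and controls. All animals, three per group, gave 10–14% tail DNA.

The peroxide aliquots reached about 55%, so the assay could reveal substantial damage, and the baseline left ample room for an increase. The groups were processed together and scored from coded slides, making the comparison fair.

Could similar means conceal heavily damaged cells balanced by unusually intact ones? There is little room for that, because tail DNA cannot fall below zero. If a fifth of the transgenic cells were at 55%, a baseline of 12% would rise to roughly 21%. Holding the mean at 12% would require all the other cells to drop to about 1%, despite undergoing the same hour of digestion as the controls. Nothing here would make them so much more intact than healthy cells. The means can therefore be taken at face value: overall breakage in the unsorted preparations is similar in the two groups.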